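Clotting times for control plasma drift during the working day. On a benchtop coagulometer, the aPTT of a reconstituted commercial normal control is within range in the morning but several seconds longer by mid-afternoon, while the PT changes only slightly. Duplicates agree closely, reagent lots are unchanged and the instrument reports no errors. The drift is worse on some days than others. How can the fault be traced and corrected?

The likeliest cause is deterioration of the reconstituted control. Factor VIII is labile and affects the aPTT but not the PT, while uncapped plasma loses carbon dioxide and becomes alkaline. Warmer days would accelerate the change.

To confirm this, run the morning control and a freshly reconstituted vial side by side in the afternoon, using both the onboard reagents and fresh ones.

1. If only the old control runs long, correct its handling. Reconstitute with the specified water, allow the stated standing time, and keep small, tightly capped aliquots at the recommended temperature, usually 2 to 8 °C. Bring each to room temperature before use and observe the stability limit.
2. If both controls run long with onboard reagents, replace the aPTT reagent and calcium chloride separately. Activator can settle and open bottles evaporate, so mix as directed, cap them and load smaller volumes.
3. If everything runs long, check that the block holds 37 °C and that activation time is consistent. Move the instrument away from sunlight and vents, and request servicing if its temperature wanders.

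Verify the fix by testing every two hours for several days, logging room temperature. If the control still drifts, reconstitute a second vial at midday rather than widening the limits. If the reagents or instrument were responsible, review sample results since the last acceptable control.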